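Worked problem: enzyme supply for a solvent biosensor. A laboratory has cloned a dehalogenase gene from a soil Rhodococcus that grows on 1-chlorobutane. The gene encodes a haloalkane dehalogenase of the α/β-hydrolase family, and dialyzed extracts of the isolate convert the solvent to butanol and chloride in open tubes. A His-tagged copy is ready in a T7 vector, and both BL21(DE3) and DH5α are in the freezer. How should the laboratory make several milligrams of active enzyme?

Begin by asking what the protein needs in order to work. Reductive dehalogenases that carry cobalamin and two [4Fe-4S] clusters can show little activity after T7 expression in BL21(DE3), possibly because synthesis outruns folding and cofactor insertion. For those enzymes, the better starting point among stock strains is a trc promoter in DH5α, with a high-copy B12 uptake plasmid.

The enzyme here is a hydrolase. It displaces chloride using its own side chains and then water, and it has no cofactor to load. Ordinary T7 expression is therefore appropriate.

1. Transform BL21(DE3) with the existing construct, and prepare an empty-vector control. Reserve DH5α for maintaining the plasmid.
2. Grow the cells with shaking at 37 °C in LB with the appropriate antibiotic, to an OD600 of about 0.6.
3. Cool to 20 °C, add 0.5 mM IPTG and shake overnight. There is no need for cobalamin, extra iron or a nitrogen purge.
4. Harvest, lyse on ice and centrifuge. Examine the supernatant and pellet by SDS-PAGE. If most of the enzyme is insoluble, repeat with cooler induction and less IPTG.
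5. Purify the soluble protein on nickel resin. Dialyze it into a chloride-free buffer near pH 8, since carried-over salt would obscure the assay, and measure the protein concentration.
6. Incubate with 1-chlorobutane in capped vials to limit evaporation, and follow chloride release over time. Include a blank without enzyme and a mock preparation from the control cells.
7. Subtract the blank rate from the initial rate, in micromoles per minute, and divide by milligrams of enzyme to obtain specific activity.

Once the assay confirms that the preparation works, soluble protein yield is a reasonable guide to scaling up. Divide the mass required by the purified yield per liter to find the culture volume.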